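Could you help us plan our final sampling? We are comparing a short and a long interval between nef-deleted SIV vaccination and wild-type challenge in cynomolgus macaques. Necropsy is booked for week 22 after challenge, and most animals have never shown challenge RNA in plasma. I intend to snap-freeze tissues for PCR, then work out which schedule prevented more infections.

Change the collection to include viable mesenteric node cells and fixed spleen. PCR alone could make a schedule that contains infection look like one that prevents it. Nef, which your vaccine lacks, can reveal the difference.

Keep your strain-specific PCR and compare anti-p27 titres across challenge. Confirm that the vaccine deletion remains unrepaired.

Expose node cells to Nef peptides the vaccine cannot encode (15-mers, 11-residue overlap, 5 µg/ml) for about 14 hours with costimulation and secretion blockade. Measure IFN-γ, TNF-α and IL-2 in CD4 and CD8 T cells. Subtract medium-only background and use 0.01% as your threshold, higher if counts are sparse or controls exceed it.

Have spleen stained specifically for wild-type Nef and read blind beside uninfected, vaccine-only and challenge-only sections. Validation is limited, so check both assays in unchallenged vaccinees.

For each schedule, tabulate viraemic animals, those with only reproducible traces, and wholly negative animals separately, leaving unresolved cases indeterminate. The middle group probably controlled or cleared infection. Even the last has not been proved sterilely protected.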